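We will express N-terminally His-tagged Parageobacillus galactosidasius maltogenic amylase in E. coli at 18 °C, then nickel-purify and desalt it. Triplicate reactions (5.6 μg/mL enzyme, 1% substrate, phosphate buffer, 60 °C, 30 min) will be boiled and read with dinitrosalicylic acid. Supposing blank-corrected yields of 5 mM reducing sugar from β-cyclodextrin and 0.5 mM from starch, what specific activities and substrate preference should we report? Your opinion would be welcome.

The figures indicate a clear preference for β-cyclodextrin. A yield of 5 mM is 5 μmol/mL, which over 30 minutes with 0.0056 mg/mL enzyme gives about 30 U/mg, where one unit releases 1 μmol of reducing sugar per minute. Starch gives about 3 U/mg.

The tag's position might give pause, because the N-terminal domain of these enzymes mediates the dimerisation that narrows the active site and favours cyclodextrins. If the tag had abolished that selectivity, however, the two substrates would give much more similar yields, or starch would win. The same preparation shows a tenfold difference in the expected direction, and any disruption would tend to shrink that gap. Removing the tag is therefore unnecessary for this conclusion.

The straightforward reading holds. Report approximately 30 U/mg on β-cyclodextrin and 3 U/mg on starch for the His-tagged enzyme, as 30-minute averages at 60 °C, with the triplicate spread and the sugar standard stated. At 1% substrate, the enzyme prefers β-cyclodextrin about tenfold.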